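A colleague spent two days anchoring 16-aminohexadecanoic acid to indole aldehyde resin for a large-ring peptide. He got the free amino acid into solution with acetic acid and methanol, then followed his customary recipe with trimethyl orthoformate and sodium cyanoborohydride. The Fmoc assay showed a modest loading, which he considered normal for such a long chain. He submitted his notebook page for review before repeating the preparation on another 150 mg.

Loading in acetic acid/methanol depends strongly on how water is removed during imine formation. His solvent was sensible, but 3 Å molecular sieves can give roughly three times the loading that orthoformate does, however unsuited to acid they seem. Orthoformate might consume amine or turn the aldehyde into its acetal, though neither explanation is proven.

For the repeat, he should omit it and place the resin in 5 mL of anhydrous methanol with 5 g of pelleted sieves. The amino acid, 20 equivalents, goes in as a complete solution in 7.5 mL of glacial acetic acid. After shaking for 18 hours at 37 °C, he should transfer the suspension, leaving the pellets behind and rinsing them with its supernatant. Reduction then takes 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol for 18 hours at room temperature. This releases hydrogen and potentially HCN, so it requires a vented tube, a fume hood and cyanide disposal.

He should wash out all sieve dust with methanol before Fmoc protection and assay, since it adds dead weight. The expected gain rests on little evidence and may differ for his chain, so he should compare the new value with his first.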